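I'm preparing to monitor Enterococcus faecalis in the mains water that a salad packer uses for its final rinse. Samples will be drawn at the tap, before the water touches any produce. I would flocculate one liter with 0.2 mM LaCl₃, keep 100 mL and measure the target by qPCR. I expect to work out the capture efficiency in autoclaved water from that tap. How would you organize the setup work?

Work out capture in the water as it leaves the tap. Autoclaving can make lanthanum look effective even where untreated water leaves just a tenth of the cells in that final tenth of the volume.

Prepare four non-autoclaved liters, each with about 10⁶ CFU of E. faecalis. Dissolve sodium bicarbonate to 20 mM in two, then add your lanthanum to all four. Allow 20 minutes of mixing and 60 minutes of settling. Decant the top 900 mL, resuspend the bottom 100 mL evenly and quantify both by qPCR. Capture equals floc copies divided by floc plus supernatant copies, each calculated as concentration times volume. Bicarbonate improves capture of several species, but whether enterococci respond is an open question that these bottles will answer.

Why would autoclaving or bicarbonate matter? The cause isn't settled. The tap water may have too little alkalinity to flocculate well, and both treatments might raise it.

You can choose without knowing. Stay with plain lanthanum if it captures over 60%, and add bicarbonate if it clearly boosts a value around 10%. If both leave the assay too insensitive, replace the concentration step.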